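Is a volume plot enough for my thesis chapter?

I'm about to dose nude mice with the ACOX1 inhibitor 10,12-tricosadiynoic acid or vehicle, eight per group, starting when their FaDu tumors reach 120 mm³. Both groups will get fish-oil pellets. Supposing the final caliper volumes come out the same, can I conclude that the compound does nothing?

No. In established FaDu tumors in nude mice eating fish oil, that compound reduces non-necrotic cancer cells in sections even though calipers detect no response.

Harvest both groups after equal treatment times, fix the tumors and stain paraffin sections for nuclei and pan-keratin, a carcinoma cell marker. Scan whole sections and, blind to group, count non-necrotic, keratin-positive cells in QuPath. Record tears, and recut if they track the difference. The counts aren't a proven measure of total cancer burden, so label them as section counts and put them beside your volume plot.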